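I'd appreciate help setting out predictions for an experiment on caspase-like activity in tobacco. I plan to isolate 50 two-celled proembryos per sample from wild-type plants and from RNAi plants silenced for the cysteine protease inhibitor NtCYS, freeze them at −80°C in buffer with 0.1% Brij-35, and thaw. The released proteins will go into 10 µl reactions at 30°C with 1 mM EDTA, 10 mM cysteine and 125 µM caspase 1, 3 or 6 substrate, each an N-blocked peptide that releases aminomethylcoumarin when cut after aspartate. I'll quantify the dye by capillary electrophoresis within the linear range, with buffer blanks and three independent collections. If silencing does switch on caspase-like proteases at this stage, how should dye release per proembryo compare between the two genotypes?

Freezing and thawing in Brij-35 should release soluble proteases from such small samples, and cysteine and EDTA will keep thiol-dependent enzymes active while suppressing metalloproteases. The blocked N terminus prevents aminopeptidases from nibbling the substrates, so free aminomethylcoumarin should mainly reflect cleavage after aspartate. Within the linear range, its rate of appearance tracks the amount of active enzyme.

One thing to consider is whether extraction could erase the difference, since NtCYS is greatly diluted when the cells break open. For that to happen, the wild type would need to contain equally activated caspase-like enzymes, held in check only by reversible NtCYS binding. Cystatins chiefly inhibit papain-family proteases, however, so caspase-like activation is more plausibly a downstream event in the living cell. Dilution won't undo that activation, and it is unlikely to reproduce it in a very dilute wild-type extract. Both genotypes also receive the same handling, with the same number of cells at the same stage.

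After blank subtraction, the RNAi samples should therefore release more dye per proembryo per unit time than the wild type, consistently across the three collections, with wild-type activity low but not necessarily zero. The size of the increase can't be predicted and may differ among the caspase 1, 3 and 6 substrates, but you should see higher release in the silenced plants for each activity that is switched on.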